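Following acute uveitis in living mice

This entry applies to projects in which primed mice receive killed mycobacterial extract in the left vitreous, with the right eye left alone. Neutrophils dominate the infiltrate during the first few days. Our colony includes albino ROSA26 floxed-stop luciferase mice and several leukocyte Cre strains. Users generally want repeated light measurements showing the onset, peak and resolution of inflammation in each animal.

Newcomers usually request S100A8-Cre because it targets neutrophils. However, it can leave a badly inflamed eye indistinguishable from the healthy one in live images, perhaps because adjacent skin glows.

1. Breed with LysM-Cre. Visibility against surrounding tissue matters most, and this driver offers better contrast. Determine neutrophil proportions separately, since it labels myeloid cells generally.
2. Take baseline images. Exclude mice whose ocular signal lies over two standard deviations from their genotype's mean, because unusual starting values distort comparisons.
3. Give luciferin ten minutes ahead, apply phenylephrine, and mask the ears and snout. This standardizes timing, opens the pupils and limits stray light.
4. Average four exposures, starting at three minutes each, because repeats can differ by about a fifth.
5. Report (left eye flux − right eye flux) / crown fur flux for each session, because background drifts. This index is relative and includes periocular light.
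6. Validate before scaling up, since the driver recommendation rests on little evidence. Confirm disease by optical coherence tomography, and require values that surpass baseline and shams and parallel cytometry.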